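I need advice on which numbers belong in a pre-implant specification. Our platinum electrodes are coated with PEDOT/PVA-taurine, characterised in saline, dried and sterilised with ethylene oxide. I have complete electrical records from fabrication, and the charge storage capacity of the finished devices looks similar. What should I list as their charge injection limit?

List a value measured after sterilisation, aeration and full rehydration. This processing probably lowers the limit even when storage capacity looks intact, so fabrication records can overstate safe charge.

In saline, increase charge-balanced biphasic pulses at fixed phase width until the final cathodic voltage minus the access voltage reaches −0.6 V against Ag/AgCl. The limit is current times phase width divided by geometric area. Evidence on the size of the drop is sparse, so compare each device with its own earlier reading, and recheck polarisation once it is implanted.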